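Dear colleague,

When a test depends on a feature that only some forms of a thing display, it declares the other forms missing.

People studying peptide fibrils look for an X-ray peak at 4.8 Å as evidence of β-sheets. Certain fibrils contain the sheets but give no such peak, possibly because of slanted packing, and their structure can be wrongly written off.

People studying cell-surface sugars use the protein antithrombin to reveal 3-O-sulfate groups. It responds to just a few of their arrangements, so cells can test negative while retaining most of these groups. The mechanisms differ, but each test is narrower than the claim made from it.

That brings me to your plan.

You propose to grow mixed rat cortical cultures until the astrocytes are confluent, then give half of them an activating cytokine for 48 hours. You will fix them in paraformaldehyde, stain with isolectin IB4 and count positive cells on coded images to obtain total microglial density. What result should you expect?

You too have one signature for a target with several forms, so your count will follow form as well as number. IB4 is your peak or your antithrombin, and ramified microglia are what it can overlook. We know this from qualitative co-staining, so I can't tell you the missed fraction. Expect low untreated totals and a rise with treatment. Round-cell counts can climb roughly two- to fourfold on activation, which you might mistake for proliferation.

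Please take your totals from Iba1 or CD11b, since IB4 can leave ramified cells indistinct against the astrocytes. Use anti-Iba1 overnight at 4°C, starting at 1:800, and count all nuclei within labelled bodies in ten or more random fields. Keep the lectin in a second channel, and report round, IB4-bright cells as a share of that total.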